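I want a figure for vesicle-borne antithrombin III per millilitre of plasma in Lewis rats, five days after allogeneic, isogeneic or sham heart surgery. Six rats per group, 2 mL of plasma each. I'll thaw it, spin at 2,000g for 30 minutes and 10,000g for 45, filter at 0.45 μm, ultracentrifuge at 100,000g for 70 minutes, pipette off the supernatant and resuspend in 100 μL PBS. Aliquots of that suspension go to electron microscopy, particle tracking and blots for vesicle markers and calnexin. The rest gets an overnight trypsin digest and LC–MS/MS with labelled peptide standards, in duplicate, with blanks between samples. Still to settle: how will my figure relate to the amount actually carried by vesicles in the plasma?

Your labelled standards will quantify antithrombin peptides regardless of whether they came from vesicles or leftover plasma, and your pellet is never washed. Free antithrombin circulates at roughly 0.2 mg/mL, so just 10 μL of residual plasma contributes about 2 μg, or 1 μg per starting millilitre. For a rough comparison, ten billion vesicles per millilitre carrying 10 to 100 copies each would supply only 0.01 to 0.1 μg. Microscopy, particle tracking, your marker blots and injection blanks would not expose this.

The carryover won't reliably cancel against shams, because residual volume varies between tubes, and inflammation and coagulation can change plasma antithrombin. Incomplete vesicle recovery pulls the other way, but losing part of a small signal cannot offset that background.

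Your figure will probably overstate vesicle-borne antithrombin, plausibly tenfold or more, and mostly reflect soluble protein. Add size-exclusion chromatography, or at least a large-volume PBS wash and second ultracentrifugation, and track vesicle recovery. Measure albumin and antithrombin in both plasma and isolate, since similar ratios would indicate carryover, and process vesicle-depleted plasma as a background control. Call the excess vesicle-associated only if it follows vesicle markers through fractionation or immunocapture.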